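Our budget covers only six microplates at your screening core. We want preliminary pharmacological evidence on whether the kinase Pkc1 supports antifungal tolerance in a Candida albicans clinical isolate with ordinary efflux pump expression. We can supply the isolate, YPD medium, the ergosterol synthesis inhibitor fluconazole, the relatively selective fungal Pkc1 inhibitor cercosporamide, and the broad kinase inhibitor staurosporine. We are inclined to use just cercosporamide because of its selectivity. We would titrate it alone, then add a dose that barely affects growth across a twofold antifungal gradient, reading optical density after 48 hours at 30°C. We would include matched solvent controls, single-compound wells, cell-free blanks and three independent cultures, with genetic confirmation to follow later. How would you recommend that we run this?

Cercosporamide has to reach Pkc1 inside the cell, so a negative result could simply reflect poor exposure. With ordinary efflux pump expression we have no particular reason to expect that, and the titration will show whether the compound is active in YPD. Simple additive toxicity is also covered. If the inhibitor alone leaves 90 percent of growth, independent action predicts 90 percent of the growth at each fluconazole dose, and a collapse well below that would indicate an interaction.

Could the readout miss tolerance? Tolerance is slow residual growth above the minimum inhibitory concentration, and 48 hours gives that growth time to appear. A twofold series of eleven doses spans about a thousandfold, enough to show both the initial drop and the plateau beyond it.

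Attribution is harder. Cercosporamide competes with ATP, whose binding pocket is similar across kinases, so relative selectivity leaves room for other targets. Inhibiting one might be harmless alone yet damaging once ergosterol is depleted, and our controls could not distinguish that from Pkc1 inhibition. Staurosporine alone would be even more ambiguous, but it inhibits Pkc1 from an unrelated chemical scaffold. If both remove tolerance, an alternative explanation needs either a second shared target or two separate effects that look alike. That remains possible, but is less likely.

Would both fit? Solvent, cercosporamide and staurosporine gradients in duplicate occupy six rows, with the twelfth column free of fluconazole and two rows left for blanks. Each culture therefore needs only one plate.

We should use both inhibitors, in separate wells. We would spend two plates titrating them, run three combination plates at doses that barely affect growth, and keep one spare, with the other conditions unchanged. If both suppress residual growth, we can be reasonably confident that Pkc1 contributes, pending the genetics, while disagreement would leave the target unresolved.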